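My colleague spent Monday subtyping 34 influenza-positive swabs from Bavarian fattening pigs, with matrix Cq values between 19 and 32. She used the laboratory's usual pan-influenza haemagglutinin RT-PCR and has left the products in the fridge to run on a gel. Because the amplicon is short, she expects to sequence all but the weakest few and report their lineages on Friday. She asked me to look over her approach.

Most people would start with that universal pair, but primers validated chiefly on avian influenza can miss most European pig swabs, however strong. Poor fit is the likely reason, so repeats or another broadly degenerate pair offer little. She should design one pair each from recent regional avian-like H1, human-like H1, pandemic H1 and H3 alignments, spanning 180–230 bases across the cleavage site, and pool them at 0.2 µM per primer. Roughly three quarters might then be sequenced overall. Evidence is limited, so she should pilot each lineage before promising results.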